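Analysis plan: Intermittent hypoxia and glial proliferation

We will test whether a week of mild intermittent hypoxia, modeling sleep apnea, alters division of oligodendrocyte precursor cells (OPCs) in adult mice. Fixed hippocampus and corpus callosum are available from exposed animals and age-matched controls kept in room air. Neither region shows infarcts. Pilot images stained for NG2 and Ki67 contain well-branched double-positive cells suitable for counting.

The primary outcome will be the density of nonvascular Ki67+/NG2+/Iba1− cells, termed presumptive OPCs. Iba1 exclusion is required because cycling microglia can show NG2 labeling and a branched form without obvious injury. A microglial response could thus pass for an OPC response.

All three markers will be imaged together at confocal steps of about 0.5 µm, with identity assigned from labeling that encloses each Ki67+ nucleus. Any Iba1+ cell will be classed as a microglial cell or macrophage. Separate NG2/Iba1/PDGFRα staining will test whether virtually all retained cells express PDGFRα.

Support for this precaution comes from irradiated male rats, so we will assume no particular overlap under hypoxia. We will instead estimate c, the Iba1+ proportion of NG2+/Ki67+ cells, by group and region. The adjusted effect will equal the unadjusted fold change × (1 − c_hypoxia)/(1 − c_air).

Dividing OPCs and dividing Iba1+ cells will each be reported per cubic millimeter by region. Conclusions will concern proliferation only, with no inference about population expansion or oligodendrocyte production.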